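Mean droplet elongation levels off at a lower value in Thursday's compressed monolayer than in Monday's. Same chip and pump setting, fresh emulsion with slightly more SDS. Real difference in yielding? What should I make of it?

It could be real, but one batch on each day can't pin it on the SDS. A lower plateau usually means that droplets swap neighbours at a smaller deformation, and my first bet is that Thursday's layer was slightly wetter. Larger water pockets at the corners let swaps happen sooner, and near the dry limit even one percentage point of area fraction matters. The same pump setting doesn't guarantee the same packing.

Next I would suspect droplet size, since a fresh batch can differ in both mean and spread, which changes the confinement and how the layer orders. SDS itself comes third. Lower tension reduces yield stress, but in slow flow it should leave the shapes at yield about the same, and in faster flow it would tend to increase elongation. Above the critical micelle concentration, about 8 mM without salt, tension barely changes anyway. SDS could still act by altering adhesion or sticking to the walls.

The existing movies should settle most of this. First check the outlines, since a shift in focus or threshold can make droplets look rounder. Then compare corner pocket size, diameter distribution and actual droplet speed in the same region. Finally, plot neighbour swaps against strain measured from the droplet motion. If Thursday's swaps start earlier, the yielding really differs, and larger pockets would point to water content. If they start at the same strain, look at the segmentation and how deformed the droplets were on entry. Judge the gap against variation between runs, because neighbouring droplets aren't independent samples.

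If it matters enough for another experiment, split one emulsion and wash each half three times into one of the two SDS solutions. Concentrate them identically and run each three times, alternating on the same day. A gap that survives at matched packing and speed is reasonably attributed to SDS. Until then, I would record it as a batch difference and avoid pooling the two days.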